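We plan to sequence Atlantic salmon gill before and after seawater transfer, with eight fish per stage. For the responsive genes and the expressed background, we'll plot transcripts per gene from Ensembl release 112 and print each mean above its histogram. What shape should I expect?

The shape will reflect how the catalogue was compiled as well as what the fish makes. Wherever a catalogue holds only so many entries per item, a long tail is folded into the last permitted value, and the average falls.

Across this annotation, one transcript is the commonest count, and the counts end at ten, probably because of a technical cap. So expect neither histogram to go beyond ten. That would be no evidence that gill genes lack elaborate splicing, and any excess of isoforms in your responsive set may be understated.

Tabulate the unfiltered annotation before choosing axes. End both plots at ten, label that bin "10 or possibly more", and give the percentage of each set in it. Keep those genes in the expression analysis, but drop them from both sets when calculating means, and state that the means cover only genes below the ceiling.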